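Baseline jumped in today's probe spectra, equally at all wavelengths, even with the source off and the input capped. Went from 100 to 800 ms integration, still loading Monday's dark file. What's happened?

Your dark file almost certainly no longer matches the exposure. At 800 ms the detector collects about eight times as much dark charge as at 100 ms, so Monday's file subtracts too little. Seeing it with the input capped rules out the sample and source.

1. Let the spectrometer warm up for 20 to 30 minutes, cap it, and record a new dark at 800 ms, averaging about 20 scans with otherwise identical settings.
2. Load that and take another capped reading, which should scatter around zero.
3. If an offset remains or drifts, check the detector temperature or cooling, and that the electronic dark correction setting is the same for both readings.

Today's spectra should be recoverable if they aren't saturated. Add Monday's dark back if it was already subtracted, then subtract the new one, taken at a similar temperature. Don't just multiply the old file by eight, as it includes a fixed electronic offset that doesn't scale. From now on, take a fresh dark each session and whenever you change the integration time.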